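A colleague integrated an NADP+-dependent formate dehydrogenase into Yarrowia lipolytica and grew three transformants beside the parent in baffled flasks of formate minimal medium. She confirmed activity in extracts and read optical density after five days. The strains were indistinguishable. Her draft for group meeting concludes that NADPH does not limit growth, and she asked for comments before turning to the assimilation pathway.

Repeat the comparison with and without an antioxidant before dropping this construct. Formate inhibits complex IV, and added NADPH supply can worsen the resulting oxidative stress until damage offsets the benefit. An extract assay cannot see that cost.

Give at least three independent clones per strain either 10 mg/L butylated hydroxytoluene, vortexed in from a 1,000-fold acetone stock, or acetone alone. Reduce the dose if it inhibits the parent. Passage repeatedly and include carbon-free flasks, since reserves can fund about two doublings.

From final biomass, compute I = (treated engineered / treated parent) / (untreated engineered / untreated parent), with a log-scale confidence interval. Masking requires I above one and treated transformants outgrowing the treated parent. Equal improvement means only general stress relief.

Support for masking is narrow and laboratories disagree, so check reactive oxygen species with 20 µM dichlorofluorescin diacetate for 30 minutes, normalized to density. If protection leaves them high, the test is inconclusive. If they were never raised, or fall without better growth, assimilation is a reasonable next target. If growth is rescued, confirm with a six-hour, 10 µM menadione preculture, then try coexpressing cytosolic superoxide dismutase.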